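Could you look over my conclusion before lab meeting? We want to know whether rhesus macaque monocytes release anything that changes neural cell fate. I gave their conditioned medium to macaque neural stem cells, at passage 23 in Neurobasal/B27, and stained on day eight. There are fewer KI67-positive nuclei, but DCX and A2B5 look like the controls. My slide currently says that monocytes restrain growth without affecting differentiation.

Hold that slide until you have repeated the assay with cells below passage 10 in KnockOut DMEM/F-12 plus 2% B27. In human neural stem cells, Neurobasal/B27 can hide the rise in DCX and A2B5 while KI67 still falls, and prolonged passaging can erase the A2B5 response. That evidence is exploratory and limited to one human line, so check it in macaque cells as follows.

1. Thaw an early vial and divide the cells between the two bases, both with B27. Give each a known differentiation inducer as a positive control.
2. Apply one conditioned batch at 5%, 12.5% and 25% for eight days. Pair every dose with medium incubated without monocytes.
3. Repeat independently and fit, for each marker, percent positive ~ conditioning × basal medium × dose + (1 | experiment). The interactions tell you whether the base changes the response.

If the markers stay flat in both bases while the inducer works, your interpretation becomes credible. For now, write: "Markers were unchanged in Neurobasal/B27 at passage 23, where masking is possible."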